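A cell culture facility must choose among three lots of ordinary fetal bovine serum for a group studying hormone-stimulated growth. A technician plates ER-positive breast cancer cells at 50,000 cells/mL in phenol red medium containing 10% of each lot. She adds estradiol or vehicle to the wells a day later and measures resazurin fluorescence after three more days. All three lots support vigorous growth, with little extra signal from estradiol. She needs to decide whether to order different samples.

**1. Which change matters most before she judges the lots?**

She should fully replace the medium when treatment begins and every 24 hours afterward, using sparse cultures of about 10,000 cells/mL. After overnight attachment, each well is drained and immediately refilled with warm medium containing its assigned serum and either 1 nM estradiol or matched vehicle.

**2. Why does her first test not show that the sera contain too much estrogen?**

Medium with 10% serum typically has only about 7 pM estradiol, although lots vary. Meanwhile, the cells themselves condition standing medium in a way that blunts stimulation, which could make every lot look unsuitable. Extra doses, higher concentrations and added volume all fail to clear the well of what has accumulated.

**3. How should she make the choice?**

She should calculate (treated − blank)/(vehicle − blank) within each lot and favor a sustained response in subconfluent wells, confirmed by counting. This use of the method is an extension of limited evidence. She should first check it with one lot, comparing daily changes with no changes at two densities and two readout times.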